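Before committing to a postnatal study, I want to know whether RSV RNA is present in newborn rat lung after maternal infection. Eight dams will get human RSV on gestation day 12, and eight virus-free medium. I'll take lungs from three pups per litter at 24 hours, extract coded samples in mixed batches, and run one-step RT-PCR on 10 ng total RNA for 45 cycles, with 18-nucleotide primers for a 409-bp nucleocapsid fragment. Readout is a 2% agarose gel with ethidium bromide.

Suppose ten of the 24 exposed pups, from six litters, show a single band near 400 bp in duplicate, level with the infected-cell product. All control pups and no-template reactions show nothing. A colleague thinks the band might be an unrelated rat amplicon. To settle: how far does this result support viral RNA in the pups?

An RSV RNA molecule in a newborn lung would probably be rare, and sheltered by nucleoprotein if genomic. Once the lung is removed, it faces RNases until freezing or lysis stops them. Any delay would tend to erase a 409-base target, so handling losses could explain negative pups but not positive ones. In 10 ng of RNA, roughly a thousand cells' worth, a scarce target could also be missed by chance.

In the reaction tube, the primers meet a vast excess of rat sequence. An 18-mer can bind imperfectly, especially during the cooler reverse transcription step, and 45 cycles can make a rare mispriming event visible. The colleague's mechanism is therefore real. However, the primers meet essentially the same rat sequences in the 24 control pups, under the same conditions, and produce nothing. To explain the result, a host template would have to appear only after maternal infection, carry two suitably oriented priming sites, and yield a single product that happens to match the viral one in size. An infection-induced transcript could meet the first condition, but meeting all three is unlikely.

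A stray amplicon or infected-cell RNA could also enter a tube during transfers and would give exactly the right size. Yet it could not distinguish coded samples in mixed batches. Sporadic contamination should reach controls and blanks too, rather than repeat in duplicate in ten exposed pups across six litters.

The result therefore strongly supports RSV RNA in the lungs of some exposed pups, with six of eight exposed litters positive against none of eight controls, and it justifies proceeding to the postnatal study. Sequencing a few bands would be an inexpensive confirmation and is expected to show RSV nucleocapsid sequence. The finding does not itself establish replicating virus or the route of transfer, and ten of 24 may underestimate the true frequency.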